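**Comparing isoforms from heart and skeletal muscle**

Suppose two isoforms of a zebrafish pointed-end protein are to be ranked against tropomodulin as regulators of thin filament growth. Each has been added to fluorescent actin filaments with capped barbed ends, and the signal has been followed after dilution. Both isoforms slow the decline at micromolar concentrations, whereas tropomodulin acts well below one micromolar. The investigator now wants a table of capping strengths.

Give every protein its own elongation titration, beginning in the low nanomolar range, before ranking any of them. A capper can obstruct incoming monomers at a hundredth or less of the concentration it needs to retain terminal subunits. An isoform that trails tropomodulin badly after dilution may therefore equal or surpass it during growth.

Preincubate each protein with seeds (0.8 µM F-actin, 8 nM capping protein), then supply 2 µM monomeric actin, 8% pyrene-labeled, in polymerization buffer. Vary the dose until the midpoint is bracketed, since a purely micromolar series may show only a plateau. Express initial slopes as fractions, r, of the uninhibited slope, and fit r = 1 − A·c/(K + c), where c is concentration, A is the greatest fractional inhibition, and K is the midpoint.

The table needs two columns: apparent dissociation constants from elongation and half-maximal inhibitory concentrations from depolymerization. Neither can be calculated from the other. Their divergence is documented for only one family in vitro, and only direct binding measurements can establish which lies closer to true affinity.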